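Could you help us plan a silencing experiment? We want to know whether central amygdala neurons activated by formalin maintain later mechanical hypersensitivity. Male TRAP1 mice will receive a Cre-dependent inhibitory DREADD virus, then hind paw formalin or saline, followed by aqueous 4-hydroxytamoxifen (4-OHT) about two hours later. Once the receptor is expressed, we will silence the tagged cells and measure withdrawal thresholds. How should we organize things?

Change the tagging day first, because it fixes which neurons you will silence. In these mice, paw saline alone raises central amygdala labeling when 4-OHT follows at two hours. Your DREADD could therefore end up in cells that respond to any injection, making a behavioral effect hard to attribute to formalin-activated neurons. At five hours, saline labeling is near baseline while formalin labeling remains high. Keep your saline group, inject the paws at 9:00, and give both groups 4-OHT at 14:00.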